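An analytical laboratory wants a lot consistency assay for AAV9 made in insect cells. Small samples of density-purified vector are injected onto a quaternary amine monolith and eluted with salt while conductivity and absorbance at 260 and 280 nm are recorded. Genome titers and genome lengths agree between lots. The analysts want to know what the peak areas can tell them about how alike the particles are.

Begin with what each measurement senses. Density mainly reflects DNA content, whereas column retention reflects the particle's surface. A full capsid that externalizes its negatively charged VP1-unique region (VP1u) keeps its genome and density but binds more tightly.

That difference yields a measurable area only if the peaks separate, and magnesium controls this selectivity. AAV8's late population largely overlaps the main peak without magnesium and resolves at 10 mM MgCl₂. It follows that matching single peaks cannot establish matching lots.

For AAV9, 2 mM can suffice on a high-resolution monolith, but this material and column need their own check. Run one lot at pH 9.0 with 2, 5, and 10 mM MgCl₂ in both buffers, and adopt the best separation. Reinject the fractions to confirm that their elution conductivities hold, then report late area divided by total capsid area. Empty capsids can contribute, so this is not a genome fraction.

Identify the late material using a VP1u antibody on intact particles, with capsids heated at 60°C for 15 minutes as the positive control. Avoid labeling it "deamidated," since deamidation may be only slightly higher.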